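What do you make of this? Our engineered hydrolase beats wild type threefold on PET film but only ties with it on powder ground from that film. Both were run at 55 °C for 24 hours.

My best bet is that the powder assay has hit a ceiling. Powder digests much faster, so both enzymes may reach the same plateau by 24 hours while the film still shows their rate difference. I'd consider these causes, in order:

- The reaction ran out of accessible PET or buffer capacity. Calculate conversion (complete digestion gives about 5.2 mM products per g/L of PET) and check the final pH. Sample earlier if conversion is high, and use more buffer or less PET if the pH fell.
- The advantage depends on surface coverage. The same dose can crowd a film but spread thinly over powder, and variants can rank differently in those two situations. A dose series will show this.
- Grinding changed the polymer. It can raise crystallinity, or turn mobile amorphous PET into a rigid amorphous form that may slow both enzymes. Compare film and powder by first-heat DSC, including the height of the heat capacity step at the glass transition, which falls as mobile material is lost even if crystallinity is unchanged. If they differ, grind fresh film pre-frozen and kept cold in liquid nitrogen. DSC can miss changes confined to the surface.

Next, run both enzymes on both substrates at your usual dose and a tenth of it, sampling at 1, 3, 6 and 24 hours. An early lead on powder that later closes confirms the ceiling. If the variant only pulls ahead late on film, it may simply survive 55 °C longer, which you can check by preincubating both enzymes and measuring residual activity. If the tie holds throughout, try cold-milled powder before reporting the improvement as specific to film.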